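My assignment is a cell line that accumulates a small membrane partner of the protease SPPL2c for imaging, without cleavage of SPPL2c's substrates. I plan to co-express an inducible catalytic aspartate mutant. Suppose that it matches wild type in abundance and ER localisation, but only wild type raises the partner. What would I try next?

Most people would suspect poor expression, but the matched abundance disposes of that. What bothers me is expecting a substitution to take away just one ability. Abilities share hardware, so they can fail together. In the viral RNA export protein Rev, a mutation meant to prevent self-association also spoils nuclear localisation, making self-association look more necessary than it is.

My hidden casualty could be binding. I might decide that accumulation needs cleavage and abandon a feasible cell line.

SPPL2c can need its catalytic aspartates to bind and shelter an uncut partner, so switching to the other aspartate would repeat the problem. I'd keep both and try several PAL-motif substitutions, choosing one with normal expression and location but no cleavage of a known substrate. Then I'd measure partner levels and co-immunoprecipitation beside wild type, correcting for partner recovered. If that mutant still binds and raises the partner, it goes into the line.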